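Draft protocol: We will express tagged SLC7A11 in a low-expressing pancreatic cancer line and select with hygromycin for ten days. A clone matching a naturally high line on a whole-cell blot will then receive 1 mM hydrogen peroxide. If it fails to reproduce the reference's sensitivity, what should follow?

Comments: This raises demand for a shared partner without raising supply, and competitors can then fall short despite being plentiful. In cell-free translation, for instance, laboratory-made transfer RNAs can lose codons to natural ones, probably for lack of chemical modifications.

Here, added SLC7A11 probably competes with resident transporters for SLC3A2, which brings it to the surface. It tends to give less uptake than an equal endogenous band, so the clone could wrongly suggest that high uptake is harmless. Match by transport instead:

1. Generate several expression levels, including some well above the reference band.
2. Measure [14C]cystine uptake in unstressed clones, parent and reference, within the linear range and with an erastin control.
3. Repeat the challenge with the clone matching the reference's uptake per cell, expecting a stronger band.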